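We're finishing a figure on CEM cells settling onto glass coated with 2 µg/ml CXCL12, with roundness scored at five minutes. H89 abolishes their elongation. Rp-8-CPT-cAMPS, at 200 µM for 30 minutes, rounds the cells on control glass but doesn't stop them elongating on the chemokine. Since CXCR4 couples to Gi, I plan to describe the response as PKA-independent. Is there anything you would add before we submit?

Yes, add coatings of 0.5 and 0.7 µg/ml, keeping the antagonist at 200 µM. It evidently acts on your resting cells, but it competes with cAMP and may be swamped during stimulation. Gi coupling offers no reassurance, as CXCL12 rapidly elevates cAMP in CEM cells, at least partly via calcium.

Choose a coating on which vehicle cells still elongate clearly, and measure each group's change from its own control glass. If the antagonist reduces that change, drop "PKA-independent" and report both doses. Competition remains an inference, which a PKA biosensor at the original dose can check.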